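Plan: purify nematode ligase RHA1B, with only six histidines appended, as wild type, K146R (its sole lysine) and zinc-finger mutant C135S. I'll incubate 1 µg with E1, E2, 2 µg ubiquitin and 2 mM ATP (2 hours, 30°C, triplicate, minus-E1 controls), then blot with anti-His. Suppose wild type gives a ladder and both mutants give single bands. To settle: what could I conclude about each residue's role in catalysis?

Self-ubiquitination assays work because the ligase doubles as a substrate. They typically use proteins with many lysines, often fused to lysine-rich GST or MBP, so a point mutation leaves plenty of attachment sites. RHA1B has one lysine, and six histidines add none. K146R therefore removes the only conventional acceptor, and anti-His sees only ubiquitin attached to RHA1B. A fully active mutant could build free chains or modify other proteins and still give one band. Attachment to the N-terminus or to serine or threonine is possible, but is usually too inefficient with standard E2s to rely on.

C135S retains K146, so its single band is more informative. However, losing a zinc ligand usually disrupts the RING fold and E2 binding, and RING ligases do not use a catalytic cysteine.

The result would therefore show that C135 is needed for self-ubiquitination, most likely structurally, but would establish nothing about K146 in catalysis. The likeliest reading is that K146 is the attachment site. To test its activity, repeat all three variants as MBP fusions or with a lysine-bearing substrate, and blot with anti-ubiquitin alongside a minus-E3 control. Ligase-dependent chains with K146R would show that the lysine is dispensable for catalysis.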